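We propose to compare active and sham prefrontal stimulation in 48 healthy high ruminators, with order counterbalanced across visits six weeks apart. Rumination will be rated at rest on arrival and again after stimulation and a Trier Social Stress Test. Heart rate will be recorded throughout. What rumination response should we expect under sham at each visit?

Most reviewers would ask whether treatment is confounded with order, but your counterbalancing answers that. My concern is the reuse of a challenge, since responses can fade while the provocation stays the same. In zebrafish larvae, a kinase inhibitor's effect on its target can disappear despite daily fresh drug, possibly through feedback. Your second test is likewise a fresh dose for an experienced subject, so first-visit expectations would overstate your power.

Expect roughly 40% to rise reliably above arrival scores at first, but only about 2% on return, although heart rate and distress still increase. Around a third may then end reliably lower. That need not mean reversal, because scores can drop before stress starts. Please include zero and negative changes in your simulations, add a rating immediately before the test, and judge each visit against both that rating and the resting one.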